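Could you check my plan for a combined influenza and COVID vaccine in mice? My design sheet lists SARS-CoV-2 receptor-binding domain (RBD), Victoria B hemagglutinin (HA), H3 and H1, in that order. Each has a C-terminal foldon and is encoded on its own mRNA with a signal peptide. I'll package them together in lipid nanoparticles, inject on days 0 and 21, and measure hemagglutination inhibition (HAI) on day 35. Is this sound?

Yes, it is. Antigen order needs attention when several antigens are translated into one foldon-linked protein. In that arrangement, an RBD ahead of B HA can depress mouse HAI against B and the adjoining H3. Your four antigens each have their own mRNA and signal peptide, so they are made as four proteins. Sharing a nanoparticle doesn't join them, and their order on your sheet has no biological meaning.

Check the integrity of each transcript and confirm that it yields secreted protein in cultured cells. Mix the RNAs at your intended ratio, formulate them, and measure particle size and encapsulation.

Include a buffer group and an influenza-only group receiving the same amount of each HA mRNA. On day 35, treat the sera to remove nonspecific inhibitors, run HAI against each of the three strains, and measure RBD-binding IgG by ELISA. Report each response separately, as you would for any combination vaccine.

You have no need for rearranged constructs, so go ahead with the four you have designed.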